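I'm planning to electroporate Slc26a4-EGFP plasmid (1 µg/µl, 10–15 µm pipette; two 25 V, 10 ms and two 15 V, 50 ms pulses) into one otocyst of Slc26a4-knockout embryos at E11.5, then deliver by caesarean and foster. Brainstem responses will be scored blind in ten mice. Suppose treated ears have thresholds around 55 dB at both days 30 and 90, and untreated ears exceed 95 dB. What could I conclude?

You could conclude that delivering Slc26a4 to the embryonic otocyst partly rescues hearing, and that the benefit holds from one to three months.

The gap is at least 40 dB, far beyond ordinary scoring variation, and each mouse supplies its own control for genotype, litter and fostering. Could the injection or pulses alone explain it? I can't see how, since these knockouts are profoundly deaf and surgical damage would tend to raise thresholds. Sound crossing the head would only make the untreated ear look better.

I also wonder about a plasmid lasting 90 days, but it doesn't need to. Pendrin matters most from late gestation to around birth, when fluid absorption prevents the inner ear from swelling. Delivery at E11.5 precedes that window, so even transient expression could leave a lasting benefit. Stable thresholds therefore wouldn't prove continued expression.

I'd call the rescue partial because normal mice have thresholds of roughly 20–35 dB, depending on strain and frequency. Report the paired thresholds for all ten animals.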